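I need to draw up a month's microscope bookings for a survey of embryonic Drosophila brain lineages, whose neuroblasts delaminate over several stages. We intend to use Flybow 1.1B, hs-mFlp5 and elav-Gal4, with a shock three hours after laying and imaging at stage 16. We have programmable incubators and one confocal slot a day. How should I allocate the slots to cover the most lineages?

Having embryos reach the right stage at night is the usual scheduling fear, but programmable incubators let me pace them. I am less comfortable committing every slot to one induction time when the progenitors arrive gradually. If responsiveness comes with arrival, latecomers will be underrepresented however long I keep collecting.

In the nerve cord, Flybow seems to recombine after delamination, often after the first division, and an early shock undersamples late neuroblasts. I don't know that the brain does the same. If it does, I could spend the month reimaging early lineages and call the rest rare.

I will give the first week to a comparison of separate cohorts, each shocked once. The cord's windows are my starting guesses: stages 5–8, at 2.5–3.5 hours, and stage 11, at 6–7 hours. If the bias applies, some lineages should turn up mainly after the later shock. I will divide the remaining slots according to that tally, shifting shocks toward the delamination times of scarce lineages. I will also reserve a slot for checking against dye-labeled brain clones, since first-born cells may be missing here as they are in the cord.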